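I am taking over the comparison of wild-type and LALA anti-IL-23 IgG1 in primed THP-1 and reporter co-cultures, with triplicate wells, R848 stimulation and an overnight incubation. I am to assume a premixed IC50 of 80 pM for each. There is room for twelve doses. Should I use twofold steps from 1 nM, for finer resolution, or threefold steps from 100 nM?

Fine spacing assumes that I know where the curves will fall. Yet my estimate comes from a single dose of target, bound ahead of time, and these wells will generate it all night next to the detector cells. A nearby, constantly renewed signal is probably harder to block, unless the blocker is stationed where it emerges.

CD64 on the producers can station the wild type there, but not LALA. Starting at 1 nM could thus cost me the whole high-dose half of the LALA curve.

The known pattern here is that wild type stays near its soluble IC50, with no improvement, while the silenced IC50 rises roughly tenfold. I will pencil in 80 pM and 400 to 1,600 pM respectively, choose threefold steps from 100 nM, and check for both plateaus before quoting either value.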